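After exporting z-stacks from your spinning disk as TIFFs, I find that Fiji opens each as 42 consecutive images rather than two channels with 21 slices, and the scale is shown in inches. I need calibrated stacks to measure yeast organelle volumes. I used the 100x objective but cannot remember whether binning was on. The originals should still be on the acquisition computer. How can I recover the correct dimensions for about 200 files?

Copy the originals, including companion metadata files, and open one with Bio-Formats Importer as a hyperstack. This usually restores channels, slices and calibration. Check Image > Properties, and display the metadata to find binning and z-step. Then loop the import in a recorded macro, saving new TIFFs.

If you only have the exports, use Stack to Hyperstack with 2 channels and 21 slices, choosing xyczt if channels alternate, or xyzct otherwise. Pixel size is camera pixel size times binning, divided by total magnification, including relay optics. An uncropped image half the sensor's width indicates 2x2 binning. Enter this in microns, with the z-step from your acquisition settings, and apply through Process > Batch > Macro.

Before batching, confirm that all sessions used the same settings and check the scale against a stage micrometer.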